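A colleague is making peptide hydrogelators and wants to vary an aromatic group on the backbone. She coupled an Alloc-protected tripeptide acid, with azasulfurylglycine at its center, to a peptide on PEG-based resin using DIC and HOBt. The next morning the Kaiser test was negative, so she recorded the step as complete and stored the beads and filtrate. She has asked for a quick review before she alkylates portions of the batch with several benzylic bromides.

A negative Kaiser test shows that amines have been consumed, but does not identify what is attached to them. Her fragment had hydrogen on its sulfonyl-bound hydrazide nitrogen, and such acids can break during activation, transferring the N-terminal residue alone. That product can make up most of a batch whose color test looks perfect.

She should cleave a pinch of resin for LC-MS. The shortened peptide will still bear Alloc, with a mass deficit of 94 Da plus the fragment's last residue. A filtrate peak 18 Da below the starting acid would suggest cyclization to a sulfahydantoin. The mechanism is unproven and only one peptide family has been examined, so her own spectrum must decide the batch's fate.

If deletion dominates, she needs fresh resin and, above all, a fragment with Fmoc on that nitrogen. She should react the Alloc tripeptide tert-butyl ester with 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane. After 1 hour at 0 °C and 18 hours at room temperature, she can isolate it by chromatography and obtain the acid with 1:1 TFA/dichloromethane over 1.5 hours.

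Coupling then takes 18 hours in DMF with acid, DIC and HOBt at 1.25 equivalents apiece. Acetic anhydride capping must precede Fmoc removal, which takes two half-hour treatments with 20% piperidine in DMF.

Once LC-MS confirms the whole fragment, each portion receives 3 equivalents of bromide and 3 of 40% aqueous tetraethylammonium hydroxide in DMF for 18 hours. Up to about a tenth may react twice, so she should weigh the dialkylated peak against remaining starting material before any second round.

To extend the gelators, she should strip Alloc in two 2-hour rounds with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in 3:2 dichloromethane/DMF. A wash with 0.5% sodium diethyldithiocarbamate then readies the resin for elongation.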